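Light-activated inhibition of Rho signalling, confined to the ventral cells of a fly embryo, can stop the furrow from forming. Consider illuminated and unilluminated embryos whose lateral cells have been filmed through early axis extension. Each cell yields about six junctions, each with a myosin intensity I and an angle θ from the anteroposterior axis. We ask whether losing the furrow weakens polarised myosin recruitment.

Compare each cell's amplitude A and its slope dA/dt across embryos, treating direction separately. To see why, suppose enrichment peaks δ away from dorsoventral, so that I = m − A·cos2(θ − δ). Expanding gives m + a·cos2θ + b·sin2θ, with a = −A·cos2δ and b = −A·sin2δ. The axial score, −a, therefore grows whenever pulling reduces |δ|, even without recruitment. Squaring and adding eliminates rotation: A = √(a² + b²). Fit and calculate this per cell before averaging, and recover δ = ½·atan2(−b, −a). Reports on whether pulling also recruits myosin are inconsistent, so test both quantities yourself.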